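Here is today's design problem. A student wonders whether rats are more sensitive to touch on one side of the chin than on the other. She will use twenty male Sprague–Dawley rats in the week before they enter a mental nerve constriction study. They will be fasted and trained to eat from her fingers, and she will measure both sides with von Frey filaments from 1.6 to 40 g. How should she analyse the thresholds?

The usual approach is a paired comparison of the sides, and its flaw is that it cannot tell you which side has changed. That matters after mental nerve constriction in hand-fed rats, when the uninjured side's threshold rises and makes the stable injured side look hypersensitive. But notice when she is testing. No nerve has been injured yet, so that rise cannot have begun, and her filaments already cover the chin's range. She should subtract left from right for each rat, run a paired test, and read any reliable difference as a natural asymmetry.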